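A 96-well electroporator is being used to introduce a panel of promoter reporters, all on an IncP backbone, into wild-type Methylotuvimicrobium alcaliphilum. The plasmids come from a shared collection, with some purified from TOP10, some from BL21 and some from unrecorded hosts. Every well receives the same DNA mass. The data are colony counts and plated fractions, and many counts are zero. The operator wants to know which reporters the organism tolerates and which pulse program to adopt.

A colony appears only when a plasmid enters a surviving cell, escapes destruction and establishes itself. Ignoring growth during recovery, a simple model is:

Expected colonies = m × f × U × S × R.

Here m is micrograms of DNA, f is the fraction plated, U is surviving cells entered per microgram, S is the chance that the DNA persists intact, and R is its chance of establishment.

The pulse program mainly affects U, while tolerance of a reporter belongs to R. If S is near zero, counts reveal neither. In this species, DNA from hosts lacking Dcm can yield nothing, possibly because unprotected sites are cut. BL21 retains Dam but lacks Dcm, so its plasmids could look poorly tolerated whatever they encode. Using a plate instead of a cuvette does not change this. The procedure follows from the model.

1. Deal with S first. Remake the BL21 and unrecorded preparations in the Dam⁺ Dcm⁺ host TOP10. DH10B should also serve, but avoid JM110 and INV110.
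2. Give each plate a no-DNA well and a known replicating vector from the same host. If that vector succeeds where a reporter fails, suspect the reporter or its preparation.
3. Hold the DNA source constant while comparing buffers, voltages and antibiotic-free recovery periods on either side of overnight.
4. Divide out the known factors, giving efficiency = colonies / (m × f). Compare about three independent runs and verify colonies by PCR.
5. If yields stay low, consider raising R with a recipient cured of its native plasmid. That plasmid appears to hinder IncP vectors even during conjugation, although the gain for electroporation is inferred.

Evidence for the methylation effect is thin, other host genes could contribute, and the BL21 warning follows from its genotype. Check by placing old and remade preparations of one reporter in neighboring wells.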